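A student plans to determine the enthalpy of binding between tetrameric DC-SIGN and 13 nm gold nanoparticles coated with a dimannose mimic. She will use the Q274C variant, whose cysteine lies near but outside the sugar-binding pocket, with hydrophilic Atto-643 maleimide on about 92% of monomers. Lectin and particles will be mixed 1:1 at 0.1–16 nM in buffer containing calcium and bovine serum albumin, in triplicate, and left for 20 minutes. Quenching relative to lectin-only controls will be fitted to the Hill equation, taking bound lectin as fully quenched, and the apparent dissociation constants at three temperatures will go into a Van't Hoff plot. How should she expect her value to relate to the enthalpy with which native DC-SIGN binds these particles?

Gold quenches nearby dyes, so fluorescence loss reports the fraction of lectin bound, and the slope of ln Kd against 1/T gives the binding enthalpy divided by R. That enthalpy comes mainly from sugar contacts at the calcium sites of the four recognition domains. Could the label alter it? The dye would have to disturb those contacts or add its own, but it sits outside the pocket and, being hydrophilic, has little tendency to stick to the sugar coat. Any constant factor between apparent and true Kd shifts only the intercept. She should therefore expect approximately the native protein's binding enthalpy, within the uncertainty of a three-temperature fit.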